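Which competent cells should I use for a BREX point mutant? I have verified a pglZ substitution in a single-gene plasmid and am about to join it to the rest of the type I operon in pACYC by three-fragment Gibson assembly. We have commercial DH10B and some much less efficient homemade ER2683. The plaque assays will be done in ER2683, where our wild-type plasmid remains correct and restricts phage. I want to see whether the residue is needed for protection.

Use the ER2683, straight from the Gibson reaction. DH10B can return nothing but inactivated BREX operons, possibly because the working system harms it. Its efficiency is no help then, and hidden damage could make your residue look essential.

Select on 25 µg/mL chloramphenicol if that is your pACYC marker, sequence several whole plasmids, and keep the good clones in ER2683. The evidence is qualitative and the mechanism untested, so rebuild wild type alongside. Whenever both constructs come back with assorted disabling changes, suspect the host before screening more colonies.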